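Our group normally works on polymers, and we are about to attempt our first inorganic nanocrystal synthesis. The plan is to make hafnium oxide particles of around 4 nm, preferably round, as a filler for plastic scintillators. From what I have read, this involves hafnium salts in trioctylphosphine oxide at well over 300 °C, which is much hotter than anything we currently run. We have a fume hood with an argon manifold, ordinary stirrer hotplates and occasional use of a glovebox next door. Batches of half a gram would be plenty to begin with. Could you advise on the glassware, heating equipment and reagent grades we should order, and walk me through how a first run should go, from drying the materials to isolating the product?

For round particles near 4 nm, add the precursors to TOPO that is already hot. This gives tetragonal dots, whereas heating everything together gives monoclinic rods, probably because they nucleate during the ramp.

Order a 100 mL borosilicate three-neck flask, sealable glass transfer vessel to fit, air condenser, glass-coated stir bar, high-temperature mantle and PID controller with a glass-sheathed thermocouple. You also need a shield, trapped vacuum pump and centrifuge. Buy 99% TOPO, hafnium isopropoxide isopropanol adduct and sublimed 99.9% hafnium chloride, checking the zirconium content.

1. Oven-dry the glassware overnight. Degas 10 g of TOPO under vacuum at 110 °C for an hour, then heat to 340 °C under argon, vented through a bubbler.
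2. In the glovebox, mix 2 mmol of each precursor (0.64 g chloride, 0.95 g adduct), enough for roughly half a gram of product. Seal in the transfer vessel.
3. Stirring vigorously, tip in the powder all at once against an argon counterflow, close the neck and hold, initially for two hours. Keep the shield in place, sash down and septa away from the heat, since corrosive fumes and flammable propene and isopropyl chloride can evolve quickly.
4. Lower the mantle, cool to 80 °C and add 5 mL of toluene before the TOPO solidifies.
5. Precipitate with 50 mL of acetone, centrifuge and redisperse in toluene. Repeat twice, then check by TEM and XRD. If you see rods, check the temperature during addition.

Rehearse with TOPO alone to tune the controller, practice the addition cold, and put the mantle on a lab jack for quick removal.

Alternatively, try hafnium trifluoroacetate in oleylamine at about 330 °C, which gives roughly 5 nm particles suitable for scintillators, but releases corrosive fluorinated fumes.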